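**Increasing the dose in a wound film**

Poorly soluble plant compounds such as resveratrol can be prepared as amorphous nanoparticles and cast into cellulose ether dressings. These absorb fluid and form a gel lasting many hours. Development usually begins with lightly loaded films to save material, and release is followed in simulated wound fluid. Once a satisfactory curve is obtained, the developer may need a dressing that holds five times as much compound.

Choose the matrix at the final loading. It seems safe to assume that a richer film will release at least as much as a lean one, yet it may release less than half as much. The likely reason is that rapid particle dissolution supersaturates the gel, and the compound precipitates before it can leave.

Test lean and rich films side by side in enough fluid to dissolve the entire dose. Record the time to complete disintegration. At each sampling time, multiply the fraction released by the assayed payload per area, since percentages alone can hide an absolute decline.

Where such a decline appears, move to a matrix that breaks up sooner. Hydroxypropyl and pregelatinized starches are reasonable candidates. Exchanging plasticizers or blending in a little alginate leaves the lasting gel in place, and gains seen in lean films may vanish in rich ones. Confirm the new film's uniformity and stability against crystallization.

Support for this advice comes from a single oral film system. For dressings, verify it with intermediate loadings and with assay and X-ray diffraction of the residue.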